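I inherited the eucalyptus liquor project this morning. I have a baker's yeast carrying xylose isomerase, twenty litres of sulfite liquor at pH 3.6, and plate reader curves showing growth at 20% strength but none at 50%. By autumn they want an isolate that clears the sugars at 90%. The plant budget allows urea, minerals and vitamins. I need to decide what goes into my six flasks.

The plant budget needn't govern my flasks. On urea alone as the nitrogen source, cultures might stop before xylose, which comes after hexoses and acetate, and I'd breed hardy cells that leave it untouched. I'll give four flasks 10 g/L yeast extract so they grow dense and reach it, keep two on minerals, and restart at OD600 0.1 or less so crowding can't substitute for adaptation. Only some extract-evolved isolates may perform on the plant recipe, so I'll screen every line there, ranking residual xylose and biomass above lag. Support for this is slim, so I'll measure xylose at each plateau.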